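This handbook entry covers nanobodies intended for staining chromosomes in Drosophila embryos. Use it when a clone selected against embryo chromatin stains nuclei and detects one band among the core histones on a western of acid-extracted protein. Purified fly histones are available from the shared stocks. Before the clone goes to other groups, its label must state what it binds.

Histones that overlap in an SDS gel can apparently pair up again after transfer, so one band may represent an epitope requiring two proteins. How often this happens is unknown, so check each clone.

1. Load each fly histone separately, then H2A/H2B, H3/H4 and all four as equimolar mixtures. The mixtures matter most, because a dimer-specific clone leaves every individual lane empty.
2. Use about 0.5–1 µg per histone, unchanged between lanes, so that loading cannot explain a difference.
3. Include embryo extract and reuse its running and transfer conditions to preserve any overlap. Check Ponceau staining and a nanobody-free duplicate to exclude failed transfer and reagent background.
4. If a pair reacts but its members do not, incubate strips of each member with its soluble partner or buffer, wash, and probe. This overlay tests whether the partner restores binding.
5. Confirm without SDS by ELISA on subunits, complexes and nucleosomes, diluted from about 10 µg/mL. Control specificity with an irrelevant nanobody and coating with conventional antibodies.
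6. When the assays agree, name the complex on the label, since the contacted subunits remain undetermined.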